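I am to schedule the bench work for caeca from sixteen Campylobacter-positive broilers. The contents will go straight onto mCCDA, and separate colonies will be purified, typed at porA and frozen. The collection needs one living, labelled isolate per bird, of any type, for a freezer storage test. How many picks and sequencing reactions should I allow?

I will be keeping only the growth that is convenient to collect. Any such step favours some members of a mixture, and misleads if those members are then taken to represent the whole. With caecal Campylobacter, dozens of picks can all belong to a minority type while another abundant type grows on the same agar.

That may well happen on my plates. But would it change what I deliver? The request is for any type, so a minority isolate serves as well as a dominant one. Its label will describe the tube's contents and make no claim about proportions in the bird.

Ordinary picking will do. I will take one colony and a spare per bird, in case a subculture fails, and type one purified isolate in both directions. That means booking 32 picks and 32 Sanger reactions.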